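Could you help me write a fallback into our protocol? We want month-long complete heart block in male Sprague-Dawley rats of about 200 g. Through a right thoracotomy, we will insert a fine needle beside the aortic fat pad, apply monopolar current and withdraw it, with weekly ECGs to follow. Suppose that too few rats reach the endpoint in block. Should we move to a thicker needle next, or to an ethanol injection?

Your first choice and both fallbacks all puncture a blood-filled organ, and two of them heat the metal while it is inside. Tissue cooked around a probe tends to grip it and rip as it leaves.

A shortfall could therefore come from rats bleeding through torn myocardium. If you read that as too small a lesion, a thicker needle will seem to help, since it gives immediate block more often, but it doesn't reduce the bleeding. Ethanol has a separate drawback, in that its block tends to wear off. Needles do succeed in some laboratories, so check any early death for blood in the chest.

What I would try next, or indeed first, is ablation from the surface, which can give lasting block with no puncture. Polish the end of a 0.8 mm wire until it is smooth and round, and tape it to the pencil with insulating tape. Keep to that width, as a 2 mm tip usually catches the aorta and kills the rat. Hold the right auricle aside with a cotton swab, rest the tip between the fat pad and aorta, clear of the vessel, and coagulate at 20 W for 5 seconds. Repeat once if there is no block after a minute. Pilot this on your own generator, scoring four-week block against every rat operated on.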